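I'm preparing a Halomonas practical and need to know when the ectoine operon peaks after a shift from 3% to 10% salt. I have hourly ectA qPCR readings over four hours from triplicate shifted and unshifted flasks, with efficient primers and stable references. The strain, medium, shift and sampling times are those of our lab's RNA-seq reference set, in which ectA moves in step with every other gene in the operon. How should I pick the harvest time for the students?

Plot the ectA response by hour and choose the peak. Take ΔCq as ectA Cq minus average reference Cq, then subtract the shifted value from the unshifted value for log2 induction. Add confidence intervals, and if neighboring hours are indistinguishable, pick whichever suits the class.

Assaying the whole operon becomes necessary when nobody knows whether its members respond together, since sharing a promoter does not guarantee that. Your reference set already establishes their agreement for this strain, treatment and time window, so ectA is an adequate readout.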